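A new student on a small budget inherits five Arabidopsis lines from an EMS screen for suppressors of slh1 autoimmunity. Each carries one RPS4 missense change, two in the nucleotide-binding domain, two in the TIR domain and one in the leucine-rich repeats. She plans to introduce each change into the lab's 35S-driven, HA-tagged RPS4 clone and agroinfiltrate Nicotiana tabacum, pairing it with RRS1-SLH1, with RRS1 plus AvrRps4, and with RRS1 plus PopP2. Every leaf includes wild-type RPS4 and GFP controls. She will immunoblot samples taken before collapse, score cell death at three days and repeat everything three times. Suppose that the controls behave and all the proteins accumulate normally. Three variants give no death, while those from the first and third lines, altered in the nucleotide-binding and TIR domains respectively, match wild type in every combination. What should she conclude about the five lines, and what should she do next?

The three inactive variants are the easier cases. Their proteins accumulate and the controls respond, so instability and failed infiltration are poor explanations. These substitutions impair RPS4 signaling in both the autoimmune and effector-triggered settings, and very probably account for suppression in their lines.

The first and third lines might instead carry harmless RPS4 changes, with the true suppressors elsewhere among their many EMS mutations. That remains possible, although chance missense changes in the very gene slh1 requires would be a notable coincidence. A defect specific to autoimmunity does not explain the results by itself, because both variants also work with RRS1-SLH1. Nor is the tag or a chance fluctuation a likely cause, given the shared construct and repeated outcome.

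The larger risk lies in the amount of protein. In Arabidopsis, RPS4 is scarce, and a partial loss of activity could drop signaling below the level needed for stunting. Expression from 35S may supply so much that a weak variant still kills the tissue, and scoring at three days gives a slow response time to catch up. Normal immunoblots only show that the variants are as abundant as overexpressed wild type. Diluting the Agrobacterium might reveal a difference, but it also reduces the number of transformed cells, and another wild-type result would settle nothing. Sequencing whole genomes would be costly and would mostly add candidates.

She should therefore regard three lines as carrying probable causal loss-of-function alleles, and the first and third as unresolved, quite possibly weak alleles masked by overexpression. Her next step is to backcross those two to the slh1 parent and genotype the RPS4 change by PCR in roughly 100 F2 plants each, scored under conditions that produce autoimmunity. Tight cosegregation would support RPS4 as the cause at native expression, whereas independent segregation would justify seeking another gene.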